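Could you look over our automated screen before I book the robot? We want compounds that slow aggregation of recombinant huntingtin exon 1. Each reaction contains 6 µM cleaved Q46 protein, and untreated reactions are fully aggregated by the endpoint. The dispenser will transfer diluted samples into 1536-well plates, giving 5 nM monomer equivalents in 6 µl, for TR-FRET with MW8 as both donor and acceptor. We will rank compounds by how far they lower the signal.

Reprogram the dilution to give about 600 nM in the well. This no-wash assay detects aggregates only above roughly 40 nM and covers about two log units, so at 5 nM even untreated wells would probably look empty. These antibodies reach picomolar levels in washed electrochemiluminescence, not in TR-FRET.

Dilute reactions fivefold, then dispense 3 µl with 3 µl mix holding 1 ng MW8-terbium and 10 ng MW8-d2. The limit is little tested across readers, so first run a twofold series on yours and confirm that 600 nM responds proportionally.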